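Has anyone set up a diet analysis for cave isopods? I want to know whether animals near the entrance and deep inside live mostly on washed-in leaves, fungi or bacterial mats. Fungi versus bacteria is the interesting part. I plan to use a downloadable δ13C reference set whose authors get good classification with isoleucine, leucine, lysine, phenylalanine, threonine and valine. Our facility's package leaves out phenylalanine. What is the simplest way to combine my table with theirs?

**Best answer**

Most people would keep the five matching columns, run the classifier and cite the authors' accuracy. You will get a tidy label for each isopod that way, but you will get one even if fungi and bacteria are no longer separable.

Which amino acid you lose can matter a lot. There is a library of cultured phytoplankton whose groups all remain distinct without lysine, while its diatoms and prasinophytes overlap without isoleucine, which possibly contributes a difference absent from the other five. You have different sources and a different gap, so try your own case. It takes no isopods, only the reference file.

1. Get the raw values for the individual reference samples.
2. Make a six-column version. Subtract each row's mean from every value in that row.
3. Make a five-column version from the raw values, without phenylalanine, and subtract the new row means. Don't just delete a column from the first version, because phenylalanine would still be in the mean.
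4. Run linear discriminant analysis with leave-one-out cross-validation on each. Since each row now sums to zero, pass all but one of the centred columns to the model.
5. Put the two confusion matrices side by side. Look hardest at fungi called bacteria and bacteria called fungi, then check the pairs involving leaves.

The last step is the one to spend time on. If your file is mostly leaves and they classify easily, the headline accuracy can look excellent while your real question goes unanswered.

If the pairs stay apart, centre your isopods over the same five and use that model. If they run together, pay for phenylalanine and centre everything over six. If the facility can't add it, compare entrance and deep-cave animals on each centred amino acid, and report any differences without calling either population fungus feeders or bacteria feeders.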